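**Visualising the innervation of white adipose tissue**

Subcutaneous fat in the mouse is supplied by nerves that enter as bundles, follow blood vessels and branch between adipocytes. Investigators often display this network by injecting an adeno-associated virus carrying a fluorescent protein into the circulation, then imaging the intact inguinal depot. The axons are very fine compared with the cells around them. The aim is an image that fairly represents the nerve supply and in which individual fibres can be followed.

Select the vector for the axons it reaches, and deal with background afterwards. A sound starting point is AAV9 with the EF1α promoter, injected retro-orbitally at 1e12 vector genomes and left for four weeks. It labels both tyrosine hydroxylase (TH) and CGRP fibres. CAG does too, but its signal is dominated by adipocytes.

The nominally pan-neuronal hSyn1 promoter is a poor substitute here. It can yield a tidy image containing a handful of axons from neither class, and antibody amplification of GFP does not reveal the rest. Most of these nerves make synapsin 1, which shows that a short promoter fragment need not behave like its parent gene. The reason is unknown.

Specificity should come from counterstaining, or from a Cre-dependent construct with a ubiquitous promoter in a suitable driver line.

The evidence is modest, and not all laboratories agree. Test your own preparation by staining for reporter, TH and CGRP alongside saline controls, then scoring the labelled proportion of each class in bundles, around vessels and between adipocytes.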